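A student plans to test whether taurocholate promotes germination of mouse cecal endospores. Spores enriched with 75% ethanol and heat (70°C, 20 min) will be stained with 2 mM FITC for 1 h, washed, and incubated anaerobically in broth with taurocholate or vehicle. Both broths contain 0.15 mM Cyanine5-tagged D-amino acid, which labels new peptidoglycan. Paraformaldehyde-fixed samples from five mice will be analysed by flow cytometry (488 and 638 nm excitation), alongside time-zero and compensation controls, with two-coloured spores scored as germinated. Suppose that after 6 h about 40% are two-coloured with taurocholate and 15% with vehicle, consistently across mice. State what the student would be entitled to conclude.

Consider what a spore goes through here. Ethanol and heat kill its vegetative neighbours and may prime it to germinate. FITC then attaches mainly to its outer proteins while the core stays dormant. Both arms share this history, so priming could contribute to the 15% baseline but cannot itself create the difference. In anaerobic broth, a responsive spore rehydrates, degrades its cortex and restarts metabolism, and only then builds wall that incorporates Cy5.

Could its own fluorescence mimic that label? Spores do autofluoresce, but mostly under ultraviolet and blue excitation, and weakly at 638 nm, the channel that decides the score. To explain the result, autofluorescence would have to carry an extra quarter of the spores across a gate set on time-zero samples, specifically with taurocholate. That is very unlikely.

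Over six hours, an early germinator may also shed its FITC-labelled coat or divide, while a slow one may not yet have made wall. These changes affect the absolute percentages, but shedding and delay mostly hide germination. Division dilutes the FITC, and coat material is not shared evenly among daughters, so multiplication is a poor explanation for the gap.

The student can conclude that taurocholate promotes germination of these cecal spores in vitro, measured as progress to new peptidoglycan synthesis, raising the scored fraction by about 25 percentage points, or 2.7-fold, at six hours. This applies to the community surviving ethanol and heat, and does not show that every species responds or that exactly 40% initiated germination.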